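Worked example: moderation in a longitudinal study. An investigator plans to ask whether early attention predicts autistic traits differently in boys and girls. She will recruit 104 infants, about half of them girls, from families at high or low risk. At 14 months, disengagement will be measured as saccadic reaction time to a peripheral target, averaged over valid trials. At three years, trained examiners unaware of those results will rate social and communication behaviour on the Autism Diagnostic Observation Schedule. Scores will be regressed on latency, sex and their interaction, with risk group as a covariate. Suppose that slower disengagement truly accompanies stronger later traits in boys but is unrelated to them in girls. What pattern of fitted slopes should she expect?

The fitted slopes describe ADOS scores, so the first question is whether the instrument could distort the underlying pattern. It may capture girls' traits less fully, and low-risk children often score near its floor. Either could flatten a real slope in girls, but their true slope here is zero, and shrinking zero leaves zero. Creating a slope would require latency to predict some other behaviour that examiners score in girls, which nothing suggests. Erasing the boys' slope would require most boys to sit at the floor, which is unlikely in a sample enriched for familial risk.

Noise in the latency average also weakens slopes. With a rough trial-to-trial spread of 150 ms and 20 valid trials, the error is about 35 ms. Against true differences between infants of perhaps 70 ms, reliability is about 0.8, so the boys' slope shrinks by about a fifth while keeping its sign.

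Sampling error is the larger limit. With about 52 children per sex, each standardised slope has a standard error near 0.14, and their difference has one near 0.2. A standardised slope of 0.4 in boys would therefore give a significant interaction only about half the time.

She should expect a positive slope in boys, with longer latencies predicting higher ADOS scores, and a slope near zero in girls. With girls as the reference group, the latency coefficient should be near zero and the interaction positive, although its interval may include zero. That pattern would reflect the real sex difference.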